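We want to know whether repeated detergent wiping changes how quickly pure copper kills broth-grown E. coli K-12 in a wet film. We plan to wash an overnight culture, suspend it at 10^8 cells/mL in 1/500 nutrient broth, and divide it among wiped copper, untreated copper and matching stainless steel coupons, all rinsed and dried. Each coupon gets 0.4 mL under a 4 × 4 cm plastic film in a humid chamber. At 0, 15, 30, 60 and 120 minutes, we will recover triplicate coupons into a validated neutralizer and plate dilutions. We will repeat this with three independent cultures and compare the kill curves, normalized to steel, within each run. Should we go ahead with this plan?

A fall in colony counts on copper could reflect drying or starvation as well as killing by the metal. However, 0.4 mL spread over 16 square centimetres forms a layer about 0.25 mm deep, which will lose little water in two hours when covered in a humid chamber. E. coli tolerates dilute broth for much longer than that, and any general loss would also appear on steel. Copper carried into the dilutions could keep killing after sampling, but the validated neutralizer deals with that.

Detergent left on the wiped coupons could damage membranes or bind copper ions, shifting the curve in either direction. The coupons are rinsed, though, and the outer membrane makes E. coli fairly tolerant of traces of ordinary surfactants. Any film or oxide change that survives rinsing and alters copper release is part of the effect of wiping. Scratches might also retain cells and make poor recovery look like death, but the time-zero samples measure initial recovery from each surface. Even a twofold difference would amount to only 0.3 log, against a kill likely to span several logs.

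A real difference could be missed if killing were too fast or too slow for the sampling times. Each coupon receives 40 million cells, so a detection limit of even a few hundred leaves about five logs of measurable decline. Washing the cells and diluting the broth 500-fold removes most of the dissolved material that would bind copper and stall killing. Wet copper typically kills over tens of minutes to a couple of hours, so the doubling intervals from 15 to 120 minutes should catch the decline. Splitting one suspension across all surfaces also keeps variation between cultures out of each comparison, and three runs will show whether a difference repeats.

None of these risks is likely to distort the comparison, and there is good reason to expect that a substantial effect of wiping would be detected. Go ahead as planned.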